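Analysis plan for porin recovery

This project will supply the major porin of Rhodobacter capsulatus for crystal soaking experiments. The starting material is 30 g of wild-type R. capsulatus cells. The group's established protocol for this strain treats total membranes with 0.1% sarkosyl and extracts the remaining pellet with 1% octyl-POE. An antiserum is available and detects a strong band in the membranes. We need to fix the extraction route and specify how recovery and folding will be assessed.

The standard route dissolves the inner membrane with sarkosyl before extracting the porin with a second detergent. Its weakness is that the first treatment can leave a foreign porin expressed in E. coli insoluble, even when the same recipe works in the source organism. Although the evidence is slim, such a change of host warrants a comparison with direct extraction of untreated membranes.

Here the porin comes from its own organism, in the strain for which the protocol was established. Nothing is being transferred to a new host, so we will use the two-step route as written.

1. We will lyse the cells, remove debris at low speed and collect total membranes by ultracentrifugation, saving a sample as the input reference.
2. We will treat the membranes with 0.1% sarkosyl and centrifuge at 100,000 × g for one hour. This clears much of the inner membrane protein and simplifies purification.
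3. We will extract the pellet with 1% octyl-POE for the established time, centrifuge again and retain the supernatant.
4. As a routine batch record, we will blot equal proportions of the input, wash, extract and residue. Recovery will be the extract signal divided by the input signal, with both in the linear range of detection.
5. We will purify the extract by the group's usual chromatography, ending with gel filtration into the crystallisation detergent. The wild-type protein has no tag, so compatibility with TEV protease does not constrain the choice.
6. We will assess folding on the purified material, using its elution position and its migration with and without boiling.

Material that behaves as a trimer and shifts on heating will proceed to crystallisation. If recovery is below that of earlier batches, we will first check lysis, reagent quality and the ratio of detergent to membrane protein. No direct extraction arm is planned.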